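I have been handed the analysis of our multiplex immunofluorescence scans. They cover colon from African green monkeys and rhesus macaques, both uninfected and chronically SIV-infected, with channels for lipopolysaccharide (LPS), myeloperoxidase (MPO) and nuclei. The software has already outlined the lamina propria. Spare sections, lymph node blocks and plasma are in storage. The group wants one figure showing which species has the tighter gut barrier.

I should plot each animal against uninfected members of its own species, then check the epithelium and distant nodes. Healthy green monkeys carry more colonic LPS and MPO than healthy rhesus, as much as some chronically infected rhesus, despite an intact lining. A scanner records uptake, retention and resident cells along with leakage, so a raw ranking could come out backwards.

For each marker I will calculate 100 × positive area / tissue area and weigh any shift against the scatter among controls. Spare sections get claudin-3, so I can trace three or four long stretches and calculate 100 × damaged length / total length. I also need anti-E. coli on colon, and both microbial stains on axillary nodes. Infected rhesus will be my positive control, with plasma LPS, soluble CD14 and intestinal fatty acid-binding protein as cross-checks.

I will call it barrier failure where a rise comes with breaks and positive nodes. Bright but steady staining with continuous epithelium and clean nodes means containment. The species gap is poorly quantified, so I will stain both together.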